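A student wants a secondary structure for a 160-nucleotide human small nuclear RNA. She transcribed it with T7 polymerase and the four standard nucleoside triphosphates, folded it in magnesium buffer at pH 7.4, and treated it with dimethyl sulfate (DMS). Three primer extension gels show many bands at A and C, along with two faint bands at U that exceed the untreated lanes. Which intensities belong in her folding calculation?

Start from what makes a band. DMS methylates N1 of A and N3 of C, which blocks reverse transcriptase. Watson-Crick pairing covers these atoms. The enzyme also stops spontaneously, so after correcting for loading:

Reactivity = treated intensity − untreated intensity.

Ordinary U holds a proton at N3 near neutral pH and seldom reacts, so its intensity is a poor measure of pairing.

RNA made in cells has another possible source of bands. Some of its uridines have become pseudouridine, which appears to react more readily. Results differ among laboratories, so reproducible U stops in such material should be checked by mapping with the carbodiimide CMCT.

This RNA, however, was made by T7 polymerase from standard nucleotides. It contains no pseudouridine, and CMCT mapping would have nothing to find.

The usual calculation therefore applies. She should normalize the A and C reactivities, average the three experiments, and fold with G and U entered as missing. The two U bands can stay in her figure as minor reactivity that may reflect local environment.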